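Bafilomycin is supposed to reveal where a vanishing protein goes, by stopping lysosomes from digesting it. After long treatment, however, a Golgi protein may pile up in the Golgi, probably because that compartment depends on the same proton pump. Lysosomes isolated from untreated cells give the fairer answer.

Calcium channel blockers can similarly distort what they measure. T-type blockers shrink the dendritic voltage spike, which probably reduces entry through other channels and exaggerates their target's share. Each tool changes the conditions of its own experiment.

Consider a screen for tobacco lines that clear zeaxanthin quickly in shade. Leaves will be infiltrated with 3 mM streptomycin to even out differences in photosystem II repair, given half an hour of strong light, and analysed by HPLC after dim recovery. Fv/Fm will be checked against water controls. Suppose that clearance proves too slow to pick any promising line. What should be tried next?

An inhibitor added to simplify a system can restrain a connected process, and the restraint is then read as an inherent limit. Streptomycin resembles bafilomycin here, with epoxidation as the stalled traffic. Useful lines could be discarded as slow.

The drug hampers zeaxanthin epoxidation even after light too mild to separate treated and control Fv/Fm. Neither that check nor the enzyme's nuclear gene is therefore a reason to keep it in the screen. Its action appears indirect. If blocked repair is responsible, as proposed, another translation inhibitor might do the same, so swapping drugs is no assured cure.

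Next, repeat a few lines with paired water and streptomycin infiltrations. Measure de-epoxidation state before exposure, at its end, and over four hours at 10–20 µmol photons m⁻² s⁻¹. Matching peaks with a faster decline in water would implicate the drug. Rank the lines on their water curves.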